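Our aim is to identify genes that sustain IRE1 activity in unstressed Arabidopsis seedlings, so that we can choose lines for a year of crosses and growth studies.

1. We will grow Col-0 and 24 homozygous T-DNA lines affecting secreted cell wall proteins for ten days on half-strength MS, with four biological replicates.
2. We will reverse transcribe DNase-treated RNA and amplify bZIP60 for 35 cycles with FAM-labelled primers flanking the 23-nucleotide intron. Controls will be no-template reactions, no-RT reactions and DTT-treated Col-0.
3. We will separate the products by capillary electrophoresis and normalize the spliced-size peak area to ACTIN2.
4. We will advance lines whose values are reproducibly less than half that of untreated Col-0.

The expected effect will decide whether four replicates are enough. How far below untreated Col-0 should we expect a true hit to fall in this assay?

The size of any drop depends on how much of the untreated Col-0 peak comes from IRE1 in the first place. In unstressed seedlings I expect nearly all bZIP60 RNA to be unspliced, so the outline asks a very small signal to become smaller still. Electrophoresis will count any labelled product of the right length, however it arose.

That makes me look at the template. The IRE1 cleavage sites sit in a pair of stem loops, and reverse transcriptase can sometimes skip across folded RNA, producing shortened cDNA. A rare deletion of about the intron's length, amplified for 35 cycles, could fall in the spliced peak. I do not know that this happens here, but with unspliced RNA in such excess it would not need to happen often. This background would track total bZIP60 RNA and persist without IRE1.

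Would the controls expose it? The no-template reactions cover reagent contamination and primer products. DNase and the no-RT reactions cover genomic DNA, which would give the longer product anyway. Neither control contains cDNA from the folded transcript. DTT shows where the true product runs and that the assay detects an increase, but says nothing about its lower limit. Heteroduplexes worry me less, since denaturing capillary conditions should separate the strands.

Suppose, purely for illustration, that background makes up 60% of the Col-0 peak. Complete loss of IRE1 activity would then leave a value of 0.6, and even a perfect hit would miss the cutoff. Meanwhile, a line that simply transcribes less bZIP60 could pass, because ACTIN2 does not correct for that. Cell wall mutants would probably reduce IRE1 activity only partly, narrowing the window further. More replicates would not fix either problem.

So I cannot justify an expected fold decrease, and I think there is a substantial risk that true hits would look almost like Col-0. Before screening, I would compare untreated Col-0 with an ire1a ire1b double mutant that lacks bZIP60 splicing, using this exact assay and expressing the spliced peak relative to total bZIP60. That gap is about the largest effect a hit could show, and it and its scatter should set the cutoff and replicate number. If the two overlap, I would not choose lines with this assay.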